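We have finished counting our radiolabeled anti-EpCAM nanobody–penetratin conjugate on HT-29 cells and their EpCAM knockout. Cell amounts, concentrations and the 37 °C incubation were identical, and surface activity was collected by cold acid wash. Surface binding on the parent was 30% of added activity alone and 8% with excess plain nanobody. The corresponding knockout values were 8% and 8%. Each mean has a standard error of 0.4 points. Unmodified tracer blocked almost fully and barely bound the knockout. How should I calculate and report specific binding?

Use ordinary total minus blocked binding. That calculation misleads with peptide conjugates when excess nanobody also removes receptor-independent binding, which shows up as a drop on receptor-negative cells. Such a drop has to be deducted from the one on positive cells. Your knockout reads 8% either way, so there is nothing to deduct.

1. Keep the values as percentages of added activity per matched cell amount. Your conditions were identical, so the two lines can be compared directly.
2. Record the unmodified tracer's behavior. Its nearly complete blocking shows that the competitor works, and its low knockout binding supports using that line as the negative control.
3. Subtract on the parent line. Specific surface binding is 30 − 8 = 22% of added activity.
4. Calculate the uncertainty. For independent means, the standard error is √(0.4² + 0.4²), or about 0.6 percentage points.
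5. Divide by total surface binding. The specific fraction is 22/30, or about 73%. Because this equals 1 − blocked/total, its standard error is (8/30) × √[(0.4/8)² + (0.4/30)²], or about 1.4 percentage points.
6. Compare the residuals. Blocked parent cells and blocked knockout cells both retain 8%, as expected with effective competition and similar backgrounds. These data give you no reason to titrate further.
7. Report the result with all four means. You could write, "EpCAM-specific surface binding was 22.0 ± 0.6% of added activity, about 73% of total surface binding. Competitor had no detectable effect on knockout cells."

State the temperature and concentrations, and present the acid-resistant counts separately as internalized activity. If you later change the peptide or its stereochemistry, run the same controls on the new molecule. For this conjugate's surface binding, you can write up the result now.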